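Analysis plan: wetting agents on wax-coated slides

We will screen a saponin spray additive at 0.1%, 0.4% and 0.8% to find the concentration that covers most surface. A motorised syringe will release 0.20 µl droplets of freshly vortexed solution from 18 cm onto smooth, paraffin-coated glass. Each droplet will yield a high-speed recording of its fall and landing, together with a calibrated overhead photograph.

Conventional ranking divides spread diameter by imaged airborne diameter, which any trapped air enlarges. For glyphosate pipetted onto hairy Ageratum conyzoides, this ratio falls with added organosilicone while coverage rises, probably because of bubbles. If our syringe droplets behave likewise, we would discard the best concentration.

We will therefore first film about 20 droplets at each extreme concentration, looking for bubbles and diameters above the expected 0.726 mm. Since bubbles can also enlarge footprints, we will try excluding affected droplets. We will then select by settled area at equal weighed volume, height and elapsed time.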